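Lifeact-GFP is supposed to let us watch actin in living cells. But put it into a certain misshapen yeast mutant and the cells partly recover their shape, probably because it changes how actin behaves. Your untreated control has already received a treatment.

Or take neuroscientists counting connections with glass pipettes. In rat hippocampal slices, they can detect far fewer than optical methods do, possibly because solution spilling from the tips suppresses transmission. One tool improves its subject and the other may impair it, so neither can be assumed to show the undisturbed state.

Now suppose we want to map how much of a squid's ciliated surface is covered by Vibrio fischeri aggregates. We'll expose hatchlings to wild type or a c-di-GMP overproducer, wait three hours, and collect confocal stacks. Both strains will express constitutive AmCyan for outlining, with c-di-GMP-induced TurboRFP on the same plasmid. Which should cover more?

Again, we never see the subject without the tool, so its influence will look like nature. The plasmid is our Lifeact, and aggregation is our cell shape. Those cases can't give us the direction, though. That takes particular knowledge: an overproducer that builds large aggregates with plain GFP can form small, scattered groups with this sensor. So, as with the pipettes, expect an underestimate, perhaps enough to put wild type ahead. Heavy reporter production may be responsible, but that is untested, and the evidence covers one strain.

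Draw your map from separate squid given bacteria with constitutive GFP alone, at the same dose and time. Then compare the sensor aggregates with those for area, number and compactness, overproducer first. Where they differ, discard the host sensor reading too, and offer culture and seawater readings as indirect evidence.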